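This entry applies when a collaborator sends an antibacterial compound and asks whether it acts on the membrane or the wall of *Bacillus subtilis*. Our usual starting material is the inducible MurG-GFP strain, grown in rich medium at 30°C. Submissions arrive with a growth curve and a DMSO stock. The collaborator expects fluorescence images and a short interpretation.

1. Titrate the sample, valinomycin, vancomycin and nisin to 50–70% growth reduction without lysis, so that injuries are comparable. Start valinomycin near 10 µg/mL with 300 mM KCl, which it needs, and match that medium in a control.
2. Dose near OD600 0.3, because growth phase alters the pattern. Photograph phase-dense cells after 10 and 30 minutes.
3. Never classify by large foci alone. Lipid II binders produce them, but so does valinomycin, which clusters the fluid domains carrying MurG.
4. Score the rest of each cell, because this separates the references. Small foci persist with valinomycin, declining over time, and vanish with vancomycin. Nisin adds cytosolic fluorescence.
5. Stain with DiIC12 to check that fluid domains cluster similarly.
6. Test voltage with DiSC3(5) and GFP-MinD, since either alone can mislead.
7. Overlay GFP-MreB frames 30 seconds apart. Complete overlap indicates wall synthesis arrest. Use only unclustered, membrane-bound signal, since clusters can be static anyway.
8. Conclude from steps 6 and 7, because the MurG patterns are qualitative and represent one drug per class.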